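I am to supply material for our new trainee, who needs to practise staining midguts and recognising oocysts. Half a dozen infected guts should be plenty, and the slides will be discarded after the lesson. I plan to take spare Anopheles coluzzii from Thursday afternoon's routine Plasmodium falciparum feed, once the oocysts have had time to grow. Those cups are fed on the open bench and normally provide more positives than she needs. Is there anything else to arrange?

I wondered briefly about foil and a dark box. In this species, dark enclosure leading up to, throughout and following a falciparum meal raises both the share of mosquitoes infected and their oocyst numbers above what standard lighting gives. It does so without a change of feeding time or a detectable change in meal size. If I were testing a treatment, I would therefore light and house both groups identically at all three stages, and I would reject covered controls against uncovered treated cups as confounded.

But what is being compared here? She will stain a gut, find an oocyst and learn what it looks like. She will not be setting one group's infection level against another's, so the lighting has no comparison to distort. The only requirement is enough positive guts, and our uncovered feeds already meet it. Extra oocysts would not justify changing everyone's routine.

I'll leave Thursday's feed as it is, reserve enough spare females to allow for uninfected ones and torn guts, and book the dissecting microscope.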